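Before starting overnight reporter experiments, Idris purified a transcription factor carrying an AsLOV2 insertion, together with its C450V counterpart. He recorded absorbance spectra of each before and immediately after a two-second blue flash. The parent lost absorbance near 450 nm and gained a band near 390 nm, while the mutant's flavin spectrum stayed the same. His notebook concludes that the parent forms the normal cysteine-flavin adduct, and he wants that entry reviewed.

The conclusion is sound, and C450V is the right control for it. Cysteine mutants become unreliable when they are assumed to stop all signaling while an output builds up in cells over hours of light. Under those conditions a strong switch can keep a response of tenfold or more, possibly through flavin photoreduction.

Idris, however, measured the adduct itself in purified protein after a flash. That adduct requires Cys450, so removing the cysteine removes exactly the event he is testing. No downstream activity enters the measurement.

He should finish as usual. He should subtract the buffer blank, calculate the light-minus-dark spectrum for each protein, and confirm that both preparations contain comparable amounts of bound flavin. Watching the parent's 450 nm band return in darkness will show that the change is reversible. He needs no additional mutant for this claim.

His later overnight work is a separate question. Q513L is the better first dark-state control there, although labs report mixed results and he should check it in lit and unlit cells.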